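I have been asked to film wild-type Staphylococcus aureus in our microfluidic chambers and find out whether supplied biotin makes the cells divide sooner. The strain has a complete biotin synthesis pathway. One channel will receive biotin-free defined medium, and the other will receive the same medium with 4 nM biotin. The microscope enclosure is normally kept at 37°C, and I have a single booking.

I should reset the enclosure to 30°C. At 37°C, the cells' own synthesis may keep up, and even precise imaging would then show no benefit. In cooler conditions, supplied biotin can raise the growth rate by roughly half. I will fit ln(cell number) against time in each channel and report ln2/slope with the temperature and medium. Findings vary between labs, so I need to confirm this in our strain. I will request another booking to compare both feeds at 37°C and above, since one temperature cannot settle the question.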